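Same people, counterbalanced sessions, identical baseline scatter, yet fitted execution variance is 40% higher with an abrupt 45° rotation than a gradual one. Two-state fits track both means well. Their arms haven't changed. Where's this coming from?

My best bet is that the execution term is absorbing planning noise that your model holds constant. The fast state's noise appears to grow with its magnitude, and an abrupt rotation drives that state much higher. The means can fit well either way.

Plot each person's residuals from the noise-free model curve against trial and target, then average their variance and lag-one autocovariance across people in moving 21-trial windows.

1. Growing planning noise predicts that both rise after onset, because it persists into the next reach. Extra execution noise provokes opposite corrections, lowering autocovariance. Refit with fast process variance s² + κ²x², where x is the fast state, keeping slow process variance at s². Compare against constant noise and error-dependent execution noise, checking autocovariance since AIC may barely separate them.

2. Re-aiming, which may contribute to that planning noise, predicts a burst of variance after onset, usually with longer reaction times and occasional large errors. Abrupt rotations get noticed and prompt strategies, whereas gradual ones often don't. Allow a separate early planning variance, or add an aiming component.

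3. Mean misfit predicts residuals structured by person or target. Sudden individual jumps average into a smooth curve, so fit individuals and allow a change point or target biases.

As a quick check, refit without the 30 or so trials after abrupt onset contributing to the likelihood, omitting matching gradual trials. Then simulate both schedules with identical execution noise, with and without fast-state scaling, to see whether your original fitting produces the 40%.

If it remains ambiguous, collect aim reports or add no-feedback trials with instructions to aim straight at the target. Equal scatter on those would argue strongly for unchanged execution noise.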